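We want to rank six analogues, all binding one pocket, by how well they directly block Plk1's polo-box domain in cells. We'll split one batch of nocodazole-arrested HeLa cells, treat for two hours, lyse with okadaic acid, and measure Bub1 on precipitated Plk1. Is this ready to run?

Unequal starting synchrony needn't concern you, since every sample comes from one batch. I would question scoring a single action by everything that disappears. When a drug also weakens an earlier step, its advertised action gets the credit for both. The Notch inhibitor DAPT, for instance, can somehow reduce calcium entry triggered through Piezo1 channels, making downstream responses seem more Notch-dependent than they are.

Your earlier step is Cdk1's phosphorylation of the Bub1 docking site. Partners primed this way can lose between a third and more than half of their recovery without being displaced, probably because Plk1 inhibition reduces Cdk1 activity. Nocodazole and okadaic acid don't guarantee protection. An analogue that erodes priming could therefore outrank a better blocker.

Not every lab sees this, so check your series. Score the slow, phosphorylated form of self-primed PBIP1/CENP-U, normalized to bait and then vehicle. If that form declines in the input, cut the dose or exposure. Run each analogue against a pocket mutant too, after verifying its resistance and phosphopeptide binding in vitro. Rank on losses that appear with wild-type bait and vanish with the mutant.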